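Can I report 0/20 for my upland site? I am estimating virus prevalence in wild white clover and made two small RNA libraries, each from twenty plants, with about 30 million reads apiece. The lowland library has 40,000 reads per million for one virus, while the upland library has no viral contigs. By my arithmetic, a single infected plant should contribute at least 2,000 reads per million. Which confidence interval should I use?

No interval applies yet. Your lowland signal cannot calibrate the upland pool, because viral small RNA yield varies enormously with virus abundance and host silencing. A deep library can look negative with most of its plants infected.

Test both pools by RT-PCR with controls and sequence the products. Then test every plant in each pool that amplifies, and report positives divided by plants tested with a binomial interval. Meanwhile, the lowland has at least one infection, and the upland is "not detected by small RNA sequencing; number infected undetermined."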